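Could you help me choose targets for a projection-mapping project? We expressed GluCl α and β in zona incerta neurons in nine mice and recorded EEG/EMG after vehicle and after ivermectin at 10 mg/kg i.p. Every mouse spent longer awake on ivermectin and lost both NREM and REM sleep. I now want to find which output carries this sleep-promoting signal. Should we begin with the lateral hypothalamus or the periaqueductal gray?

Most people would trace the axons and inhibit each output in turn, but your data do not yet support even a tentative sleep-promoting role. Ivermectin at 10 mg/kg can cause that whole pattern without any channel, and can do so consistently across mice. Report that your result matches the drug's own effect, and postpone choosing targets.

Prepare β-only mice with the same surgery. Record a baseline day and at least two days after 5 mg/kg, requiring unchanged sleep states and confidence intervals that exclude your effect of interest. That dose appears workable and 2.5 mg/kg too weak, although the evidence is sparse. Confirm second-day silencing in two-subunit mice with c-Fos and a cell-type marker.

Next, give both groups vehicle and then ivermectin at matched circadian times. Record four days, splitting each into light and dark phases. Subtract the controls' ivermectin-minus-vehicle change from the two-subunit change, and test the group × treatment interaction. These neurons may well regulate sleep, and if a difference remains, you have a phenotype to map.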